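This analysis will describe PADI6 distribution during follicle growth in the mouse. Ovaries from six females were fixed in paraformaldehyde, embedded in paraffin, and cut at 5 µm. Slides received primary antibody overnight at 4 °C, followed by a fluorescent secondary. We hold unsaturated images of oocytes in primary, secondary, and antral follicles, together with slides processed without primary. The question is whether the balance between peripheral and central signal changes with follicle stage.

Overnight incubation is a concern when intact, paraformaldehyde-fixed oocytes are stained as whole mounts. Lattice proteins can then develop a false cortical ring, and prompt staining for one hour at room temperature is the remedy. Reports differ among laboratories, so anyone using whole mounts should compare immediate with delayed staining. Our tissue was embedded and sectioned, which exposes the interior directly to antibody and is the preparation used to verify a suspected ring. We will therefore analyze the overnight slides as they are.

1. We will select one section through the nucleus of each healthy oocyte and record the follicle stage.
2. We will subtract background estimated from the slides without primary.
3. We will outline a cortical band by one consistent rule and divide its mean intensity by that of the remaining cytoplasm, excluding the nucleus.
4. We will average ratios by stage within each mouse and report within-mouse stage differences with confidence intervals.

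Consistent differences will be interpreted as changes in PADI6 distribution during growth.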